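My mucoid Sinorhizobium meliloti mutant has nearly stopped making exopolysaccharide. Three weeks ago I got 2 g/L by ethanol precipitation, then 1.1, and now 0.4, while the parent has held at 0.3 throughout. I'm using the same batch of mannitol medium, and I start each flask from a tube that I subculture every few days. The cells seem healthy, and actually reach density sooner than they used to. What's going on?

Most likely, nonmucoid suppressors or revertants are taking over your subcultured tube. Exopolysaccharide is costly, so cells that stop making it gain at every transfer, which fits both the falling yield and the faster growth.

1. Streak the tube and your earliest frozen stock on mannitol agar beside the parent. Mostly parent-like colonies from the tube after three to five days at 30°C would support takeover. Unfamiliar colonies appearing overnight suggest contamination instead.
2. Restart from a clearly mucoid colony, confirm its yield, and freeze several vials in 20% glycerol at −80°C.
3. Start each experiment from a fresh streak and one short preculture, maintaining any antibiotic selection.

If you have no frozen stock, plate dilutions of your oldest culture now and purify a surviving mucoid colony twice.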